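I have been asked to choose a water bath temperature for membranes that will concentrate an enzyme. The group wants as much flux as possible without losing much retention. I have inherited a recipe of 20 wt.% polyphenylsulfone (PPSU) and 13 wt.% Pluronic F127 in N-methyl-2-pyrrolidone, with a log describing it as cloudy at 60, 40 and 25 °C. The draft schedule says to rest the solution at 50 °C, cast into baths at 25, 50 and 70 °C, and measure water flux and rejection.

A warm rest is the usual way to clear a casting solution, but this composition demixes on heating and is two-phase from 20 °C to about 200 °C. Following the schedule would mean casting a separating mixture, so differences between sheets could reflect what I poured as much as the bath. I need a uniform solution first, which means finishing the heating and then chilling it.

1. I will dissolve the polymers at 120 °C for about five hours, stirring hard.
2. I will degas the closed flask at 60 °C for about 12 hours, cool it to room temperature and gently remix any layers. It should still be cloudy.
3. I will chill it, sealed, to about −16 °C, even if it gels. The necessary hold is not established, so I will start with overnight and try shorter times on aliquots.
4. I will give it a few hours to reach 20–25 °C unaided, unopened to exclude condensation.
5. I will check for transparency, smooth flow and freedom from layers or lumps. Remaining haze calls for longer chilling before any recipe change.
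6. I will cast promptly with room-temperature glass and blade. The solution is metastable and stays clear only because demixing resumes slowly, so I must not warm it to thin it. Turbidity in a spare aliquot will show my working time.

Then I can compare baths. At this loading, I expect hot water generally to raise flux, at best to nearly double, while costing roughly five to ten percentage points of rejection for a marker such as 40 kDa polyvinylpyrrolidone. Thermal demixing alongside solvent exchange may be the reason. The evidence is narrow and our polymer grades may differ, so I will measure flux at 1 bar and retention of our own enzyme, then choose the fastest membrane that retains enough.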